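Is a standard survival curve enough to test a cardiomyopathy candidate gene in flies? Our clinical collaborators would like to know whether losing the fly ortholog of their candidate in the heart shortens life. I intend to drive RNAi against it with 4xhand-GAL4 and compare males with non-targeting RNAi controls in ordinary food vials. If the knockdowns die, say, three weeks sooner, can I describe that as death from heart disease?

Inspect the wings of your newly eclosed flies, and add tinC-GAL4 as a second driver before calling anything cardiac. When 4xhand-GAL4 drives Stim or Orai RNAi, many adults have blistered or torn wings, and carrying them causes much of the early death in males kept in vials at 25°C. Removing the wings takes away more than half of that lifespan deficit. The damage probably arises because the driver also acts in the wing hearts, which are needed for wing maturation.

Whether your gene does the same is unsettled, so let the inspection decide. Normal wings mean that clipping is probably unnecessary. If you see damage, split both knockdowns and controls into winged and wingless cohorts, clipping on the day of eclosion. Calculate control minus knockdown lifespan within each wing treatment. A smaller gap in the wingless cohorts means that the wings were inflating the deficit, and you should then use the wingless figure.

Start the tinC-GAL4 crosses now, with their own controls and matching wing treatment, and give your collaborators a cardiac interpretation only if that driver also shortens life.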